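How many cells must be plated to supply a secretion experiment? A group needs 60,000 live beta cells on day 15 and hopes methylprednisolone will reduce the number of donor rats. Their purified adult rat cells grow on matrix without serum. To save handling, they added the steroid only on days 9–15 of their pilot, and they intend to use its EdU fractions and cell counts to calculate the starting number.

Let N be the live count on day 1 and F the fold change by harvest. The requirement is N = 60,000/F, so everything depends on measuring F under a schedule that permits growth.

First, extra divisions require cells that are responsive at first exposure. Responsiveness lasts through day 3 but can vanish by day 6 without cell death. The start day s should therefore satisfy s ≤ 3. With s = 9, the pilot may measure little beyond survival.

Second, the earliest divisions take nearly four days, and gains accumulate slowly. Since uninterrupted treatment recruits cells for about two weeks, a harvest on day T calls for T − s days of exposure. A later harvest lengthens exposure while s stays fixed.

It follows that the pilot needs repeating with 0.1–1 µM methylprednisolone on days 1–15, renewed every three days, beside vehicle wells. Calculate F from whole-well live counts, because EdU uptake does not guarantee expansion. A provisional F of 1.5 gives N = 40,000 attached cells, before allowing for handling losses. Support for that factor is thin, so measure it before reducing animal orders.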